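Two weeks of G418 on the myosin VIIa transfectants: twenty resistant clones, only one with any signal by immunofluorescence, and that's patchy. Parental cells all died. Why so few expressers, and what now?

Most likely, selection kept the resistance gene while the large myosin cassette was broken during integration or silenced. Any cost of overexpression also favors nonexpressers. Patchiness suggests silencing or a mixed clone.

1. Stain a 48-hour transient transfection alongside parental cells. If it is negative, check the antibody and sequence the plasmid.
2. Freeze the positive clone, confirm a band near 250 kDa by western blot, and subclone by limiting dilution. If subclones turn patchy again, or overnight treatment with 2 to 5 mM sodium butyrate restores signal, suspect silencing.
3. Meanwhile, rebuild in piggyBac with resistance linked through an IRES, or use a doxycycline-inducible version if expressing cells die or grow slowly. The cDNA is awkwardly large for lentivirus.

For short experiments, transient transfection may be enough.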